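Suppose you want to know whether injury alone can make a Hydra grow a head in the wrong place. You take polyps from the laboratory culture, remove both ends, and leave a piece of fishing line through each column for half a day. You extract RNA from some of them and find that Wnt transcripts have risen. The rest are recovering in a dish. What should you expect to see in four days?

Those transcripts rise because tissue has been wounded, whether or not a head will follow. Basel, 105 and AEP all raise Wnt expression, yet only Basel and 105 go on to make ectopic heads. So read the label on your culture before you predict anything. If it says AEP, expect essentially none.

Choose Basel, remove the head and foot, immediately impale the column crosswise, and withdraw the line after 12 hours. Count ectopic tentacles per animal four days after injury. Run any untested stock beside this group, with impaled intact animals as your negative control.

If you want the head at the aboral end, thread the line lengthwise for 12 hours and then cut away the oral half. Skip that cut and even Basel gives few or none, probably because the regenerating oral end recovers its inhibitory power first.

The evidence on strains is thin and covers only crosswise wounds, so try your own stocks in a pilot. And remember that none of this implies that AEP has trouble replacing its normal head.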